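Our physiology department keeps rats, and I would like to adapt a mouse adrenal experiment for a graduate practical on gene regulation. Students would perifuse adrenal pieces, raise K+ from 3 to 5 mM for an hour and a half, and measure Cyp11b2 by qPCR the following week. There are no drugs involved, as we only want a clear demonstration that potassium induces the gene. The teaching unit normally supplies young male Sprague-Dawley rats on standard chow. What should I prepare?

Ask the unit for females, and rehearse with them before term. In mice, your stimulus brings Cyp11b2 mRNA to about twice its control level in female fragments but leaves it unchanged in male fragments. Female rat adrenal cells also appear more sensitive to potassium. Both sexes raise aldosterone when fed extra potassium, which makes the usual males seem a safe choice, yet their isolated tissue could give your class nothing to see.

The mouse evidence is slim, and these exact conditions may not transfer to rats. Your rehearsal should therefore include about six females, with a few males handled identically if you want to learn whether they are usable.

1. Replace the standard chow overnight with a diet containing less than 0.02% potassium. The mouse procedure does this, presumably lowering baseline expression, although it is not known whether the step can be skipped.
2. Strip the fat from both adrenals. Rat glands are larger, so cut them into pieces about the size of a quartered mouse adrenal, keeping the capsule and the zona glomerulosa beneath it.
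3. Load each gland into its own chamber. Begin with the mouse settings of 37°C, 0.15 mL/min and carbogen-gassed medium.
4. Hold both chambers at 3 mM K+ for 90 minutes, matching the usual equilibration and pretreatment periods. Then switch one to 5 mM for another 90 minutes.
5. Extract RNA from all the pieces in each chamber, and measure Cyp11b2 and a stable reference gene.
6. Find ΔCt as target minus reference, then ΔΔCt as the stimulated gland minus its partner. Each rat's fold induction is 2^(−ΔΔCt).

Summarize each sex on its own, because averaging responders with equal numbers of nonresponders would shrink a one-cycle shift to about half a cycle, which student pipetting could easily obscure. If females shift consistently by about a cycle, the practical is ready. If they do not, confirm which animals and food were supplied before trying more potassium or a longer exposure.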